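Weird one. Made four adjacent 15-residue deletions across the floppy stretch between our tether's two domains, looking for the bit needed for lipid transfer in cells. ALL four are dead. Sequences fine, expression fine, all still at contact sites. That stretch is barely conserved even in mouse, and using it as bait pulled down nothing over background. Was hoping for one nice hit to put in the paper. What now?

My best bet is that the stretch is a spacer, and what matters is its length. All four deletions shorten it by the same amount, about 5 nm at full extension, which could leave the tether at contact sites but unable to swing its transfer domain between membranes. Poor conservation and an empty pulldown both fit.

To test that, refill one deletion with 15 unrelated flexible residues rich in glycine and serine. Also replace the whole stretch with an unrelated flexible linker of equal length and, separately, a scrambled version. Run these beside wild type and the deletion at matched expression. If all three rescue, you have a spacer.

If only the scramble rescues the full replacement, composition probably matters, so vary the charge next. If neither full replacement works, consider an extended element such as a membrane-binding amphipathic helix, which a pulldown could miss. Check a helical wheel and redo your four windows as same-length substitutions.

For the paper, follow a rescue with a length series, removing 5, 10 and 15 residues and adding 15 and 30. Measure transfer rates if you can, since endpoints can hide partial defects. Meanwhile, check whether orthologues keep the length despite changing the sequence. A length threshold plus rescue by an unrelated linker would make as good a figure as the hit you wanted.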